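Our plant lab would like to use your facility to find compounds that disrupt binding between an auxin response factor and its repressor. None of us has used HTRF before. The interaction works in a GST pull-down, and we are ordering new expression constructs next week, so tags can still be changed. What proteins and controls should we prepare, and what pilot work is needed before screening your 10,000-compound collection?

Prepare each partner with both GST and His tags, so we can test both orientations using terbium anti-GST and d2 anti-His. Keep the boundaries that worked in your pull-down, including both PB1 domains, assuming your repressor is an Aux/IAA. PB1 domains self-associate, so also order variants with the basic face mutated on one partner and the acidic face on the other. Aim for 1 mg each after size exclusion, with His-MBP as a solubility fallback.

For controls, prepare untagged repressor as a competitor, a nonbinding mutant, free GST, and His-GST for detecting interference. Keep both partners out of that last construct, or it may flag real binders.

The pilot usually takes a few weeks:

1. Cross-titrate the proteins from 1 to 300 nM in 20 µL in white, low-volume 384-well plates. Start with 25 mM HEPES pH 7.5, 150 mM NaCl, 0.1% BSA, 0.01% Tween-20 and 0.5 mM TCEP.
2. Choose concentrations at or below the apparent Kd, since excess protein reduces sensitivity and eventually signal.
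3. Confirm competition by untagged repressor, tolerance of up to 2% DMSO, and stability over one to four hours.
4. Run control plates on three days, aiming for Z′ above 0.5.
5. Screen about 1,000 compounds twice at 10 to 20 µM, checking reproducibility and both raw emission channels.

Freeze single-use aliquots so one preparation covers the pilot and screen.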